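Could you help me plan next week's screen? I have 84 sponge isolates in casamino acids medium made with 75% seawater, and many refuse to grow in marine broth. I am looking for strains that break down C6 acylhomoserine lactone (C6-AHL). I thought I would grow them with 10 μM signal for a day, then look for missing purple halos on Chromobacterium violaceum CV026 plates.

Keep your medium for growth, but expose the cells to AHL in phosphate-buffered saline (PBS). Seawater casamino acids medium can eliminate the halo even when sterile, which would hand you 84 apparent degraders. The reason is unsettled, so buffering it may not help.

First check that AHL incubated in PBS alone still gives a strong halo. Then spin 0.5 mL of each turbid culture at 7,000 × g for 5 minutes, discard all medium, and wash once. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C and 150 rpm beside cell-free PBS with and without AHL.

Verify that the pH is below 7.5, load equal volumes of supernatant into wells in your CV026 plates, and read after 24 hours at 30°C. Score only if the incubated AHL control is clearly purple.

Retest hits with boiled cells, where continued loss suggests adsorption or heat-stable activity, and confirm depletion by mass spectrometry. Negatives remain inconclusive, because pelleting discards secreted enzymes and PBS may stress salt-dependent strains.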